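A fish breeder would naturally assume that semen can wait a few minutes while its volume is measured. In sole, I read, that wait costs motility, probably because contaminating urine triggers the sperm early. The answer is to have storage solution already in the syringe.

My other reading concerned a protein whose lone and paired molecules slowly exchange. Freshly separated pairs can crystallise, but in the refrigerator they become a mixture again and may lose that ability. Both samples look safely collected while they are still turning into something else.

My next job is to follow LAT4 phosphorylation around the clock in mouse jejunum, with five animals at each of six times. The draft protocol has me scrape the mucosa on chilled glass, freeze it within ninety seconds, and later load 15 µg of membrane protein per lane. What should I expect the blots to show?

What strikes me is that collection creates a mixture without disarming it. Wherever that happens, the initial form can give way to its products before anyone measures it. Scraping probably tears cells open amid mucus and digestive proteases, which would be my equivalent of the urine. I should be prepared for weak or missing full-length LAT4, perhaps with smaller fragments. Ratios of such bands could hide a real rhythm and waste thirty mice. Nor could I recover the original form by separating again, as the crystallographer can.

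I wouldn't have deduced that a slower method is safer, but it is for LAT4: scrapings can be too degraded to blot, while isolated villi still reveal daily phosphorylation changes. How much phosphorylation drifts during isolation is uncertain.

I'll work at 0–4°C with protease and phosphatase inhibitors, wipe the opened gut, and wash it three times in 20 mL calcium- and magnesium-free PBS. After 30 minutes rotating in 2 mM EDTA, I'll release villi into fresh PBS, pellet them and sonicate, confirming intact LAT4 in a pilot first.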